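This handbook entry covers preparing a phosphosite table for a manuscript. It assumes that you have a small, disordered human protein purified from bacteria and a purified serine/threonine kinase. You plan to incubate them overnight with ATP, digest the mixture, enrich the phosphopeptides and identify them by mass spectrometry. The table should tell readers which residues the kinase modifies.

The substrate comes from bacteria, and such material can yield phosphosites without added kinase. With α-synuclein, about half the sites found with PKR also appear with ATP alone. Phosphorylation in the host, a contaminating kinase, carryover and false assignments are all candidates, with no clear favourite. Findings vary between laboratories, so test every batch.

1. Set up at least three separate substrate-plus-ATP reactions with kinase and three without. Detection can be intermittent, and a single control misses roughly half of α-synuclein's shared sites.
2. Spike all samples equally to provide a reference. One recipe adds 2.5 μg β-casein and 27.5 μg bovine serum albumin to 20 μg substrate.
3. Process everything identically so that the conditions are comparable. One option is Asp-N (1:200 w/w) and then trypsin (1:25 w/w), each overnight at 37°C. Enrich 90% on TiO2 and analyse the remainder directly.
4. Inject a blank and the controls first, to keep kinase samples from carrying over into them. Search all runs alike.
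5. Tabulate how often each site appears in each condition. Absence is weak evidence, since a site detected one time in three escapes three independent runs about 30% of the time.
6. If the controls contain sites, try a quantitative comparison first. Extract each phosphopeptide's area in every run, even where it was not identified, and normalise to β-casein. Require a reproducible rise larger than the replicate scatter.
7. Confirm key sites independently, for example by comparing radiolabel incorporation into wild-type and alanine-mutant substrate, alongside kinase-only reactions. This counts only new phosphate, although losing one site among many may barely lower the signal.
8. To trace any control signal, analyse no-ATP and phosphatase-treated substrate.

If the replicated controls are clean, assign reproducible sites to the kinase preparation. Otherwise, credit those that rise and list the rest as possible targets.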